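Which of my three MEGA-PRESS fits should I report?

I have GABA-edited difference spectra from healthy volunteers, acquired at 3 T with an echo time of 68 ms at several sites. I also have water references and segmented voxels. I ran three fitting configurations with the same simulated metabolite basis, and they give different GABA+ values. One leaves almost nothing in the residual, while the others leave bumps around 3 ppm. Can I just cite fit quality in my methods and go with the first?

Not yet, because the tidiest fit may be your worst. About half of the 3.0 ppm peak comes from macromolecules, which your basis lacks, and a feature of uncertain origin sits next door at 3.2 ppm. A fitter that is free to broaden GABA can stretch it over both. The residual vanishes, but GABA+ is probably inflated and follows differences between people less well. Here is how to choose.

1. For each configuration, overlay the group-mean data, individual components, baseline and residual. Do this separately by vendor, since the 3.2 ppm feature tends to be strongest on Siemens.
2. Look at what GABA covers, which is the most important check. Distrust it if it spreads over 3.2 ppm. Also distrust a baseline that rises under 3.0 ppm, which probably lowers the estimate. If you cannot refit, take a fit that avoids both, bumps and all.
3. Preferably, refit with a macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum and scaled to two protons. Keep the baseline stiff and report the Gaussian plus GABA. Plot again, because the new component can absorb the 3.2 ppm feature too. Expect only a modest gain.
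4. Take water-referenced estimates without tissue correction. For each configuration, multiply each site's values by the global median divided by that site's median.
5. Compute their rank correlation with grey matter fraction, excluding bivariate outliers. Grey matter has more GABA than white, so the correlation should be positive.
6. Bootstrap subjects to compare the correlations, and distrust a clearly weaker configuration. With 60 people, each is uncertain by about ±0.25, so trust the plots if your sample is small or the voxels have similar composition.

That correlation is only a proxy for accuracy, and the broadening explanation is inferred from fit shapes, so see whether your own fits show it.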